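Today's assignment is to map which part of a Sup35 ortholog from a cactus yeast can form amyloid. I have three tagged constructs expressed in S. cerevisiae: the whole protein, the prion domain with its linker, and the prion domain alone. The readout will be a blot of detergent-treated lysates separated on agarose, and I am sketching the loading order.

If the shortest construct gave no smear, I might conclude that it needs the linker. Yet its amyloid could simply be failing to enter the gel until heated. Evidence for that behavior is thin, so I will check each construct directly, loading a room-temperature SDS aliquot next to one boiled for seven minutes. Smearing before boiling, after boiling or both earns a provisional amyloid call. Provided my heat-sensitive control drops to monomer, I will not require the same of these unfamiliar polymers, which may dissolve only partly.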